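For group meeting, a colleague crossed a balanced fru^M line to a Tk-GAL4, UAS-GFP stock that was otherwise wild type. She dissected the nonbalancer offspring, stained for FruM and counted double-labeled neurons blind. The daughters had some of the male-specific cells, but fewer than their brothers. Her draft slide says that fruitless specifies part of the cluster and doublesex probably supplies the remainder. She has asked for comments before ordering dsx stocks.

The reporter parent gave every daughter a wild-type fru allele. These are therefore fru^M/+ females, in which incomplete specification of this cluster is expected. Her counting may be perfectly accurate, but the slide understates FruM's ability: a single fru^M copy produces male cell numbers and gross morphology when it faces the fru^4-40 deficiency. Having only one productive copy is no explanation either, since +/fru^4-40 males have normal neurons. The reason for the difference remains open.

She should order the deficiency first, establish it in her reporter background and repeat the cross. The new fru^M/fru^4-40 daughters should be processed alongside heterozygous females, females lacking fru^M, and males that are +/+, +/fru^4-40 or fru^M/fru^4-40. Borrowing fru^FLP as a stand-in null would not work, because it retains partial function.

She can then compare the separate genotypes by ANOVA with Tukey's test, noting weakly labeled cells and checking registered projections. Recovery would attribute her original gap to the allele pairing. Only a remaining gap would give her grounds to pursue dsx.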